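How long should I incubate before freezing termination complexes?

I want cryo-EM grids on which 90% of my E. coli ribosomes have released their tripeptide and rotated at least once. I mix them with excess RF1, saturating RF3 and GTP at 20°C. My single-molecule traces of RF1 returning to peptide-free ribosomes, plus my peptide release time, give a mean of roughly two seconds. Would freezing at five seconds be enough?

Traces of returning RF1 come from ribosomes that have already completed a slow activation step, which newly terminating ribosomes apparently must pass before they rotate. With very short peptides it takes about 30 s at 20°C, however much RF3 you add. Peptide release takes only about 0.5 s, so your sum misses most of the wait. At five seconds, expect only about 15% to have rotated.

Repeat the imaging with peptidyl-tRNA complexes under your grid conditions, and measure the mean time τ from the first RF1 binding to rotation. Exclude later bindings. Use six-minute movies at 10 frames per second and dyes lasting around 300 s, or bleaching will shorten your estimate.

When one slow step dominates, a fraction f has rotated by t = −τ ln(1 − f). For 90%, that is 2.3τ, or **about 70 s**.

Match the temperatures carefully, since activation takes under a second at 30°C. Use your own τ for the final timing, as these figures rest on short peptides and a single stop codon.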